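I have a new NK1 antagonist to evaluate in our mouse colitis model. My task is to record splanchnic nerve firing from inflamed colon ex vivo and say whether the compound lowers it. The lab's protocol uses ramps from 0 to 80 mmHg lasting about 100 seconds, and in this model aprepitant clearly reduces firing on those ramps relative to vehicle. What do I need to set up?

My first thought is whether the stimulus engages the target. In healthy mouse colon, it would be a poor choice, because aprepitant and cromolyn don't detectably reduce brief-ramp firing there. Each cuts the response by about a third only when the protocol changes to a slow ramp to 120 mmHg. With unsensitised tissue, I would fill at 1 mL/h to that pressure and refuse to reject anything on short ramps.

For a disease model, though, the deciding check is what aprepitant does against vehicle on the usual ramp. Ours already passes. NK1 signalling contributes to brief-ramp firing in this inflamed tissue, so another antagonist has something to inhibit.

I'll keep the colitis induction, tissue collection time and ramp settings as they are. Separate preparations will receive the new compound, vehicle or 10 µM aprepitant, so that I have a concurrent positive control. I'll subtract baseline, normalise to each preparation's pretreatment response, and compare areas under the pressure-response curves. I'm booking the rig for our standard protocol.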